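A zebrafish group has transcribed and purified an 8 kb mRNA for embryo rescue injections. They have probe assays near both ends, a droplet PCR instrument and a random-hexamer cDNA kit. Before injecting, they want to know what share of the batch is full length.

**Should they use the kit?** No. Hexamers split one RNA into separate cDNAs, and oligo(dT) can also lose linkage. Reverse transcribe inside droplets (one-step), then Poisson-correct double positives for chance sharing. This can approach electrophoresis.

**What changes for overlapping cellular transcripts?** Up to nearly 3 kb, make continuous cDNA in a tube with SuperScript IV and one gene-specific 3′ primer, then partition it.

**Does a low result prove damage?** No. Either workflow can make intact RNA look fragmented, and labs differ for unknown reasons. First test RNA of known integrity.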